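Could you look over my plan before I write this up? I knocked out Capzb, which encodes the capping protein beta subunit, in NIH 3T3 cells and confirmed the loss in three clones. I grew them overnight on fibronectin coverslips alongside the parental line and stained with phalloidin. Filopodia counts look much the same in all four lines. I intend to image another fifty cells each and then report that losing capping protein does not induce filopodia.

Change the surface before counting more cells. On fibronectin, knockout fibroblasts can build excess stress fibers and focal adhesions while their extra filopodia never appear, so a larger sample could simply repeat a false negative.

Plate all four lines sparsely on bare glass, poly-L-lysine and fibronectin, keeping serum constant. Fix gently, because the knockouts may attach poorly to the first two. On each surface, subtract parental filopodia per cell from each clone's value. An excess confined to the weakly adhesive surfaces means fibronectin hid the phenotype, provided live imaging shows those protrusions growing outward.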